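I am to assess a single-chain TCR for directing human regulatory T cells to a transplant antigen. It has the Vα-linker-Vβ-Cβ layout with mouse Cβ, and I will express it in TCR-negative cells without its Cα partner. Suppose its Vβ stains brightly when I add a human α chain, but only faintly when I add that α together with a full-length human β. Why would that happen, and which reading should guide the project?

I would be seeing competition. A lone α can carry this construct to the surface, and human β can take most of that α away, cutting staining roughly fivefold. Why β wins is unsettled. Human Cα may prefer human Cβ, or β may benefit from having no tethered Vα.

The bright reading tells me only that the chains can pair. Endogenous β probably competes in my regulatory cells too, but the faint reading could conceal working hybrids, so neither decides the project.

I need a CDR3α point mutant that reaches the surface with Cα but binds no multimer. I will express it alone, with Cα, with its parental α, and with that α plus a human β from another Vβ family. Restored multimer binding will mean that the tethered Vα has been replaced.

If β abolishes that binding, I will keep the construct. I will advance it only after comparing mutant plus parental α against mutant plus Cα in primary regulatory cells, measuring multimer binding and responses to pulsed peptide and processed antigen.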